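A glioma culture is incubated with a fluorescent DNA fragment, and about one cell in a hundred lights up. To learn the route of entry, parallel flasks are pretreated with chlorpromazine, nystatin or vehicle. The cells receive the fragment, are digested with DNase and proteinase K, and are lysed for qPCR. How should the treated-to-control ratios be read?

Begin with where the copies come from. Among N cells, a fraction f takes up q copies each, so the control holds Nfq. A drug leaves a proportion r of that uptake. It may also make a fraction d of all cells leaky, each retaining kq copies despite surface digestion. The treated sample holds about Nfqr + Ndkq, and division gives

R ≈ r + kd/f.

Reading R as remaining uptake ignores the second term, which rarity magnifies. With f = 0.01 and k = 1, complete inhibition plus 1% leakage gives R = 1, while 10% leakage gives R = 10.

Bound that term first. Count f after protease stripping, confirming internal fluorescence confocally. Estimate d with an impermeant dye present during DNA exposure, and k from probe brightness in leaky versus competent cells. Titrate each drug in each cell type until kd/f is well below the decrease sought, or else sort intact cells or change drugs. Assign a route only when independent inhibitors reproducibly lower internalized DNA.

This model and its safeguards are reasoned but untested, so check qPCR against positive-cell counts.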